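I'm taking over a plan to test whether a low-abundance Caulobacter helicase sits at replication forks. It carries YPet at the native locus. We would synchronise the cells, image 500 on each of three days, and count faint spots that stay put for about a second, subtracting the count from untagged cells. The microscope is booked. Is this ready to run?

The subtraction bothers me, because the baseline strain has neither the protein nor the thing attached to it. Whenever a control drops the whole package, the package's incidental effects get assigned to the interesting part. Prime editing has this problem: merely sending the DNA-nicking enzyme to a reporter gene can lower its protein, so comparison with an untargeted enzyme exaggerates editing.

My incidental effect would be spots from YPet itself, inflating the bound fraction or creating one from nothing. In E. coli, a weakly expressed fluorophore with no partner can give immobile, plausibly placed foci in about 30% of cells, while untagged cells stay below 1%. Reports conflict, and I can't assume it carries over, but three days of replicates wouldn't expose it.

So, not ready. First I'll build a strain making only YPet from the helicase's promoter and translation signals, and compare brightness and growth. Binding will mean a consistent excess over that strain. I'll add non-replicating swarmer cells, where a fork-dependent excess should disappear. Finally, tagged replisome subunits of known stoichiometry will give me a detection limit to quote if there's no excess.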